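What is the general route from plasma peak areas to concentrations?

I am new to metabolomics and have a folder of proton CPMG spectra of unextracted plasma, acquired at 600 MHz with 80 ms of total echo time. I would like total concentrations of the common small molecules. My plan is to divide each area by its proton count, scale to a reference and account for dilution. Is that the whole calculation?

That gives the visible concentration, provided your reference is unaffected by protein, which rules out TSP in plasma. It typically falls 0–30% short of the total, sometimes more, because CPMG filters out bound metabolites along with the protein. When exchange is fast, greater loss comes with a wider peak, so finish with this calculation:

Total ≈ visible × (1 + 0.567 × B).

Here B is the metabolite's increase in linewidth over a protein-free standard, minus formate's increase over the same standard. Formate stays unbound and accounts for shimming. Use fitted full widths at half maximum in Hz, and find B for every metabolite in every spectrum. Standards can be acquired afterwards, well shimmed and matched for buffer, temperature and apodization. If nobody added formate, a clear natural peak near 8.45 ppm is a plausible but untested substitute.

The slope is empirical and specific to your acquisition settings, so verify it with certified plasma. Corrections under about 10% may not help, branched-chain amino acids may stay low, and vanished peaks, as can happen with tryptophan, cannot be recovered.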